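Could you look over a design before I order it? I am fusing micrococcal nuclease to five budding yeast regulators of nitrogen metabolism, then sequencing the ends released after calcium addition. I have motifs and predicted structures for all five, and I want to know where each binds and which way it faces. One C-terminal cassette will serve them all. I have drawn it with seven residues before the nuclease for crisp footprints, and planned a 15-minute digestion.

Trimming the linker is the natural way to seek precision, but it may sharpen nothing and can eliminate cutting. A flexible tail probably sets the reach regardless, while a terminus held away from DNA may leave the nuclease stranded.

Order about 33 mostly hydrophilic residues instead: eight from the vector, then 3×FLAG and a few joining residues, all between factor and nuclease. This default rests on few proteins, so test any shorter version beside it for each regulator.

Seek direction by tagging whichever end your structures place nearest the DNA. If both flanks are cut, try the other end, since symmetry does not rule out oriented binding.

Take your main sample at about 30 seconds. Poor-motif peaks appearing only at 15 minutes would need independent validation. Scale end counts by genome size divided by mapped fragments, and subtract a similarly scaled free nuclear nuclease control. After confirming enrichment at known sites, average strand-aligned 100 bp windows around strong motifs (p < 0.001). Cutting on one side gives you the orientation.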